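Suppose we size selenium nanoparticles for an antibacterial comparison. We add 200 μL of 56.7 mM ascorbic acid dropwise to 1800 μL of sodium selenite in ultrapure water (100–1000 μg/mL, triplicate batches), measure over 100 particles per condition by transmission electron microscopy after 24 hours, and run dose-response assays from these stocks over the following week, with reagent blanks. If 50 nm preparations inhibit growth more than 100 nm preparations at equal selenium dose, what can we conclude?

My first concern is whether the particles you measure are the ones the bacteria meet. This recipe has no capping agent such as albumin or polysorbate, and ascorbate and its oxidation products offer little protection. Nearly bare amorphous selenium tends to aggregate, coarsen and settle over hours to days, and salty growth medium accelerates aggregation. Clusters of just eight 50 nm particles already contain as much selenium as one 100 nm particle, so modest change could erase your contrast. Microscopy at 24 hours cannot vouch for stocks used a week later.

The stocks also differ chemically. You add 11.3 μmol of ascorbic acid to roughly 1 to 10 μmol of selenite, and reduction needs two ascorbates per selenite. The reductant therefore runs out at roughly 550 μg/mL sodium selenite. At 1000 μg/mL, at least 45% remains unreduced, while the dilute batches retain excess ascorbic acid. Equal total selenium can thus mean quite different doses of particles and of biologically active selenite, and ordinary reagent blanks won't reproduce each mixture.

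You could conclude that the preparations differ in inhibition, but not that 50 nm particles are more potent than 100 nm particles. Their sizes will probably have drifted, and their soluble contents vary with the recipe. To test size, add the same stabiliser to all batches, use excess reductant, wash the particles and dose by measured particulate selenium. Check size on each assay day, including by light scattering in the medium, and test each batch's particle-free filtrate alongside.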